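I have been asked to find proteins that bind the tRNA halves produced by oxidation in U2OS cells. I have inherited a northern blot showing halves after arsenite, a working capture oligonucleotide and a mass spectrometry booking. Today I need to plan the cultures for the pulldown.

I will make the lysate from cells given 100 µM menadione for two hours. N-acetylcysteine (NAC) prevents that response but spares arsenite cleavage, so arsenite would give me binding partners with no demonstrated link to oxidation. I should also get more bait. Arsenite merely releases RNases from RNH1, and peroxide merely inhibits RTCB, the ligase that probably repairs the cuts, while menadione does both. Since findings differ between labs, I will first blot vehicle and menadione samples, each with and without 5 mM NAC, and proceed if NAC removes the induced band.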